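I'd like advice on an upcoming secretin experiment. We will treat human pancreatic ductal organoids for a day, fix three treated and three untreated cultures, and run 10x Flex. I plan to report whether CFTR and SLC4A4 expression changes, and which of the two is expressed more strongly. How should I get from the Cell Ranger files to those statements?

Flex counts come from probes hybridized to each transcript, which the software adds together. One probe can provide almost the whole sum without your noticing. Pool your genes' raw probe counts by cell type and sample, and compare totals, then normalized secretin responses. Keep the sums if the responses agree. Validate elsewhere if they differ beyond replicate scatter, weak probes are too sparse, or expected negative cells clearly exceed ambient signal. Different genes need not be detected equally, so use an independent assay, such as digital PCR, to rank CFTR against SLC4A4.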